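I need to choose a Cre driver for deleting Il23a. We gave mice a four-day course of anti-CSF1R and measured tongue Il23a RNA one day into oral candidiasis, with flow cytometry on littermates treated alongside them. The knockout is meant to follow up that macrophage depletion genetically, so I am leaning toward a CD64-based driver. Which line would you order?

Hold the order until you know what you depleted. Unlike in many organs, brief blockade in infected tongue removes Langerin⁺ dendritic cells while largely sparing Langerin⁻ CD11c⁺MHCII⁺ macrophage-like cells. Those dendritic cells are also CD64-high, so your proposed driver could hit both.

Split live CD45⁺CD11c⁺MHCII⁺ cells by Langerin and CD11b, separate out Ly6C⁺CCR2⁺ recruits, and compare absolute counts with infected isotype controls. The supporting evidence is slim, so repeat the staining if your panel lacked Langerin. If only Langerin⁺ cells decline, choose a Langerin-directed driver and validate its targeting in tongue.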